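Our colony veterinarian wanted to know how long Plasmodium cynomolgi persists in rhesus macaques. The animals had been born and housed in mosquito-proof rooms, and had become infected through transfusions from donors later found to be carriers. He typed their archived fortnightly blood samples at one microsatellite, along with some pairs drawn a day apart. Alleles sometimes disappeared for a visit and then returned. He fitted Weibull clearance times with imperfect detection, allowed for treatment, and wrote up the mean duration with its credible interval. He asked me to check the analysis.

The analysis is appropriate, and the interval can be read in the normal way.

With this species I would first ask whether relapses could be confused with persistence. After mosquito transmission, cynomolgi, like vivax, leaves dormant liver forms that can put the same allele back into the blood. A model that includes them may break one long infection into several short ones, making its duration estimate a probable lower bound.

These animals were infected by transfusion. Dormant liver forms develop only from sporozoites, and transfused blood stages do not establish them. The housing also excludes later bites. An allele that returns after a negative visit was therefore present but undetected in between, which is how his model treats it. There is no reason to add a relapse rate or to relabel the result as a minimum.

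He should finish with the routine checks, comparing fitted detectability with the paired draws and inspecting the Weibull shape, since low values of either can shorten estimates. If those are satisfactory, he can report the mean as the detectable duration of transfusion-acquired infection.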